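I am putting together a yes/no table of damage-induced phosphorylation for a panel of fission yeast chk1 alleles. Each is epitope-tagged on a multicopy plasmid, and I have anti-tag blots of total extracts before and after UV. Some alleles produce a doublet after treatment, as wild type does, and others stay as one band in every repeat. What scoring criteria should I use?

Give a yes to every clear induced doublet, and hold off on the rest. Only a small part of plasmid-expressed Chk1 shifts, so an allele with reduced phosphorylation can give a single band on every repeat. The wild-type doublet does not establish that you could see a smaller response.

Retest every single-band allele with and without UV, alongside wild type, S345A and empty vector:

1. Make cold lysates containing phosphatase and protease inhibitors.
2. Immunoprecipitate from 10 mg of protein with protein A beads and enough mouse anti-tag antibody to deplete Chk1.
3. Wash three times, boil in sample buffer, and split between two 8% gels.
4. Probe one blot for fission yeast phospho-S345 Chk1 and the other with rabbit anti-tag.

Any reproducibly induced phospho-specific band earns a yes. Reserve "no detectable S345 phosphorylation" for alleles lacking it despite wild-type-like recovery, a positive wild type and clean negative controls.

The supporting evidence is limited, and the gain in sensitivity has not been measured. You can gauge it by diluting damaged wild-type extract into undamaged extract and running both assays.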